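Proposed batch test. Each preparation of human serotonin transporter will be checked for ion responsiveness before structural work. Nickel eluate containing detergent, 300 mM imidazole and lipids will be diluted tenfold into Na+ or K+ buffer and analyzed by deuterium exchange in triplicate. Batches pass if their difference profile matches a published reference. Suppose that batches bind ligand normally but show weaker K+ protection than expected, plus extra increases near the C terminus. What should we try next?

Comments. The test treats residual elution buffer as a blank that subtracts itself away. This works only if the two states being compared are equally affected by it. A substance that acts on one state alone reshapes the profile in every batch, so neither fresh preparations nor additional replicates will expose it.

These samples equilibrate with 30 mM imidazole. Extra exchange confined to the K+ sample would make protection look shallower and create increases elsewhere, and sound protein could be discarded as defective.

Imidazole has just this one-sided effect on the detergent-solubilized transporter, although the reason is unknown. It leaves the Na+ state largely unchanged but raises uptake in K+, including in transmembrane helix 10 and helix 12 with the C-terminal helix. The supposed pattern would be a warning sign, which needs confirming as follows.

1. Calculate residual imidazole and sodium during equilibration and labeling, and compare them with the reference conditions.
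2. Exchange one batch into each ion buffer by size exclusion, preserving detergent and lipids, and recheck binding.
3. Label in both ions, with and without imidazole restored to the carryover levels at matched pH.
4. For each peptide and time, subtract the ion difference without imidazole from the difference with it.
5. If this bias exceeds the combined replicate error, make buffer exchange routine, and judge batches against a reference that is also free of imidazole.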